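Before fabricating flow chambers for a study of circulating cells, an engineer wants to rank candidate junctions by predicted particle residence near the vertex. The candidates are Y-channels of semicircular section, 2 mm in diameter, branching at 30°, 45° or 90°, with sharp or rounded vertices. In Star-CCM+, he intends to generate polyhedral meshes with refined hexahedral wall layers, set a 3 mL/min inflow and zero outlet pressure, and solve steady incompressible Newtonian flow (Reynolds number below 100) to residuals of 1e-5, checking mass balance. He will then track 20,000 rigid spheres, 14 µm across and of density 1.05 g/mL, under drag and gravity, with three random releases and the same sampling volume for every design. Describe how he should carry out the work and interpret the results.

I picture a cell entering at roughly 32 mm/s and crossing a few centimetres in about a second. In water-like medium it adjusts to the flow within roughly 10 µs and sinks about 5 µm/s, so it essentially follows its streamline. Wall stresses of a few tenths of a pascal should leave it nearly spherical. It would settle during minutes in a syringe, but hardly at all in the junction.

Could a coarse mesh misrepresent its journey? The error would have to rival the differences between designs. With smooth laminar flow and refined wall layers, I expect broad differences to survive. Residuals cannot establish this, so I would refine the vertex mesh for the closest contenders and confirm their order.

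I also picture the rare cell arriving on the dividing streamline. It slows almost to rest, and a simulated point could creep closer to the wall than its 7 µm radius allows. A few such tracks could distort a mean, but would barely move a median or 90th percentile.

I would therefore proceed as planned, keeping gravity orientation identical, allowing inlet flow to develop, releasing particles in proportion to local flux and specifying non-sticking contact at one radius. He should report the fraction entering the sampling volume, their median and upper-percentile residence, and unfinished tracks separately. Designs differing by less than the release or mesh variation are ties. I expect wider, blunter vertices to hold cells longer because their stagnation regions are larger. The ranking can guide fabrication, although it does not predict adhesion.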